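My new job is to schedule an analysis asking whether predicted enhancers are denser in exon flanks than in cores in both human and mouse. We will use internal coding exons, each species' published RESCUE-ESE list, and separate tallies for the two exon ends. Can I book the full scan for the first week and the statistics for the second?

Two species with two predicted lists gives me pause, since a fault in either prediction could be read as biology. For that to reverse my answer, a list would have to run against its own genome's boundary preferences.

The zebrafish list does so. It is mainly C-rich and A-poor and favours amino acids avoided near boundaries, despite mammal-like trends there, so it probably obscures enrichment. That is why an unfamiliar list needs its composition and its fit to motif-free trends examined.

Mine, though, are the human and mouse lists, and both are already known to favour the amino acids preferred near boundaries. I have no reason to set aside time for replacing them. I'll scan each species with its own list in week one, divide matches by hexamer windows, and compare each flank with the core in week two.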